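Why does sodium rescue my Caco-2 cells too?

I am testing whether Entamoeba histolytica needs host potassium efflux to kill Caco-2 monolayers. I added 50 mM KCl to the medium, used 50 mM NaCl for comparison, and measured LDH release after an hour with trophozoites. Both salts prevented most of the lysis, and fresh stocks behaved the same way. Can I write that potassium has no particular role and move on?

Best answer: Not yet. NaCl can itself block most amoebic killing at 50 mM, for reasons that remain unsettled. With both salts near their maximum effect, KCl could be about three times as potent and you would barely see it.

Run twofold dilutions from 50 down to about 1.5 mM added for KCl, NaCl and choline chloride. Include potassium sulfate at half those molarities, and note your medium's basal potassium. Add the salts just before the amoebae and keep your one-hour readout. Subtract release from parasite-free wells with matching salt, drop doses that damage those wells, and call killing without added salt 100%.

Fit killing = B + (100 − B)/(1 + (c/IC50)^h), where c is added cation, B the floor, h the slope and IC50 the half-inhibitory concentration. Divide each control's IC50 by that of KCl. If the ratios' confidence intervals lie above one, and both potassium salts are similarly potent per potassium ion, you have evidence of selectivity.

Your amoebae see the salts too, so silence Caco-2 potassium channels and check that potassium loss precedes lysis before claiming a host mechanism.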